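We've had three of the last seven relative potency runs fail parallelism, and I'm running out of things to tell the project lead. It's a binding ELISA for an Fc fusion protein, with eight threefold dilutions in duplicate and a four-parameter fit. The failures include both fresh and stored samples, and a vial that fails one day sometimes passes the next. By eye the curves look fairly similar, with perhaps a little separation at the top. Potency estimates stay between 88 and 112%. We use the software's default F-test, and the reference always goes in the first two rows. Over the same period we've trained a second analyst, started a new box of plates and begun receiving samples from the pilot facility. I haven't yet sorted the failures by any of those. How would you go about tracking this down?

My best bet is the F-test itself. It judges differences between curves against replicate noise, so precise runs can fail over trivial differences, especially if duplicates come from one dilution series. Before doing more bench work, tabulate all seven runs by residual error, test-to-reference slope and asymptote ratios, analyst, plate box and sample source. If failures have the smallest errors but similar ratios, you have your likely answer.

Next is plate position, since the reference always occupies an edge row and is probably loaded first. Have each analyst run reference against itself across a plate, using independent dilutions and both plate boxes if available. Separation that follows the rows calls for interleaved positions, equilibrated reagents and consistent timing. Separation that follows an analyst calls for watching their mixing and washing. Also check that top absorbances are within the reader's linear range, and shorten development if not.

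A real sample difference is least likely, because the same vial can fail and then pass. If pilot material consistently plateaus differently after repositioning, check aggregation by SEC.

The lasting fix is probably equivalence testing, as in USP <1032> and <1034>, with limits set from reference-versus-reference runs and checked against degraded material. Adopt it prospectively, leaving existing failures on record. Tell your lead that the evidence so far points to the assay rather than the product, and that a few days' work should test that.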